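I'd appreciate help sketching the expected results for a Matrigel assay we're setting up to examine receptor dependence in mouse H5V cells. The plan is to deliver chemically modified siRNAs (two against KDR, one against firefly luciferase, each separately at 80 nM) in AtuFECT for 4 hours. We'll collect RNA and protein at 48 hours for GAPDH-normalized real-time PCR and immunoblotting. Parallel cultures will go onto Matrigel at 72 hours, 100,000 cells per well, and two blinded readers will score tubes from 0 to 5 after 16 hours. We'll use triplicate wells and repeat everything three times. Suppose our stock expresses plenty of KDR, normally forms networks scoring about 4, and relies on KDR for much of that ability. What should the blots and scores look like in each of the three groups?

At 80 nM, lipid-delivered siRNA could nudge KDR expression or tube formation nonspecifically, even in the luciferase group. However, all three groups share the dose and lipid, chemical modification reduces innate immune stimulation, and the cells have nearly three days to recover before plating. Any remaining effect should be small and shared, and a luciferase score near your usual 4 will confirm that the baseline is intact.

Expect the luciferase group to show a strong KDR band and connected networks scoring about 3.5 to 4. Each KDR siRNA should give a much fainter band, with mRNA and protein down by roughly 60 to 90% if transfection is efficient, while GAPDH stays even. Silencing with modified siRNA normally lasts through your 88-hour endpoint, so both KDR groups should form short, broken cords and cell clumps, scoring roughly 1 to 2. One sequence may work somewhat better, and the fainter band should go with the lower score. That pattern with both sequences across three experiments would support KDR-dependent network formation.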